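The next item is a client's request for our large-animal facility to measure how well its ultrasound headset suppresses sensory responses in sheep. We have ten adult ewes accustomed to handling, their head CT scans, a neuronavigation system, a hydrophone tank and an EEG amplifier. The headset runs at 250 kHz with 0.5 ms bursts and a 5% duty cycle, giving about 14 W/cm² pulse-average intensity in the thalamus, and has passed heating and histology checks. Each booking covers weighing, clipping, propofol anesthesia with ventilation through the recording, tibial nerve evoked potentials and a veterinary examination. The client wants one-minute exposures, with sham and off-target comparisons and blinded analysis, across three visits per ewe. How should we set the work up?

At 0.5 ms and 5% duty, the headset fires every 10 ms and averages 0.7 W/cm². That should warm the thalamus by only a few tenths of a degree in a minute, which fits the checks it has passed and is unlikely to explain any suppression. The wavelength is about 6 mm, so navigation errors of a couple of millimetres are tolerable. The focus may be a few centimetres long, but our tank and CT scans should let us place the off-target beam clear of the sensory pathway. That comparison also covers any audible buzz reasonably well.

Propofol could drift enough to change the responses, though a steady infusion and baselines taken minutes before exposure should contain that. Lingering suppression matters little between conditions if each has its own visit.

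We are less comfortable with how little data a minute holds. Stimulating the tibial nerve at about 3 Hz gives us 180 sweeps. If filtered background EEG is around 10 µV, averaging leaves roughly 0.75 µV of noise, while a 30% reduction in a 2 µV response is only 0.6 µV. Those amplitudes are guesses, but they suggest that a real effect could be missed even with ten ewes. Eight exposures would bring the noise to about 0.25 µV.

The 10 ms burst spacing is also close to the width of the peaks we will measure. If the stimulus interval is a multiple of it, any electrical pickup from the headset lands at the same latency in every sweep and survives averaging. It could then distort the peaks in a way that an unpowered sham would not reproduce.

We should run target, off-target and sham on separate visits in counterbalanced order, with blinded analysis as requested. Each visit should contain eight one-minute exposures about ten minutes apart, within the dose the safety checks covered, compared with both the preceding and the opening baselines. We should also jitter the nerve stimuli uniformly over 10 ms so that pickup averages away.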